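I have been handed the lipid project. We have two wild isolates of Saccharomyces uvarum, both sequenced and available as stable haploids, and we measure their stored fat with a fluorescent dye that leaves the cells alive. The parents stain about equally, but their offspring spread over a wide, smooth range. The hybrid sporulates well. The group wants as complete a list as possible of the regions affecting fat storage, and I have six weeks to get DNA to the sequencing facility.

A quick map from the first spores would probably show too few loci. Similar parents with such varied offspring must each carry both raising and lowering alleles. Where these are neighbors, they travel together and cancel, and sorting sees only the net effect.

An effect a linked to an effect b appears as a + b(1 − 2R), where R is the recombinant fraction. For close loci after n meioses, R ≈ r(n + 1)/2. With a single-meiosis fraction r of 0.05, an equal and opposite pair shows a tenth of its effect after one meiosis and nearly a fifth after three. So my spare weeks go to meioses first.

1. I will sporulate the hybrid, then twice isolate spores, mate them randomly in bulk, and sporulate again. Populations stay large and unselected, since early selection could discard alleles along with their neighbors.
2. I will collect over a million haploids of one mating type, using a fluorescent mating-type marker distinct from the dye.
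3. I will sort about 100,000 cells from each 5% tail of size-corrected fluorescence.
4. Time permitting, I will regrow for about 20 hours, restain, and re-sort each pool in its own direction, twice. This mostly strengthens signals already exposed, so I would cut it first.
5. I will sequence both pools, plus controls from before and after a sort that ignores fluorescence.
6. For each variant's allele-by-pool table, I will compute G = 2Σ O ln(O/E) from observed and expected counts, sign it by the frequency difference, smooth with a 40 kb tricube kernel, and call maxima and minima.
7. I will try absolute thresholds of 5 and 10, estimating the false discovery rate as control peaks divided by experimental peaks.

Labs have had mixed results, and the gain may not carry over to our species. To check, I will also map some first-round spores, and compare an independent replicate's peak overlap with that of permuted positions.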